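An immunologist pooling peptides in one assay well naturally expects their antibody signals to add. With total peptide fixed, the signal typically falls below that of the best peptide alone, probably because unlike neighbours stop antibodies from gripping with both arms.

A chemist coupling a secondary amine to make a guanidine meets another disappointment. The base tetramethylpiperidine, itself a secondary amine, captures some of the reactive intermediate and lowers the yield. In both cases, other occupants take up something that the intended partner needs.

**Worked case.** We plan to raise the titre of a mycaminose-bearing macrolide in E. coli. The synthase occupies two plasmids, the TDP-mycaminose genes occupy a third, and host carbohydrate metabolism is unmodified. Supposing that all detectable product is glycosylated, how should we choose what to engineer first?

The counterpart of the well surface or reactive intermediate is TDP-4-keto-6-deoxy-D-glucose, which host enzymes also consume. Unlike the chemist, however, we may see no telltale side product. With the related sugar desosamine, installing the pathway can collapse polyketide output without leaving aglycone, an unexplained effect that makes sugar supply look sufficient.

Complete glycosylation therefore cannot exclude a large gain. Removing the drains can raise desosamine glycoside titre over tenfold, although for mycaminose this is only a suspicion. Test it by dividing the producer's glycoside plus aglycone, in moles, by the aglycone from a matched strain lacking the sugar genes. If the result is well below one, delete whichever of rmlC, wecDE and vioAB are present, retain rmlA and rmlB, and compare absolute titre with the parent's.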